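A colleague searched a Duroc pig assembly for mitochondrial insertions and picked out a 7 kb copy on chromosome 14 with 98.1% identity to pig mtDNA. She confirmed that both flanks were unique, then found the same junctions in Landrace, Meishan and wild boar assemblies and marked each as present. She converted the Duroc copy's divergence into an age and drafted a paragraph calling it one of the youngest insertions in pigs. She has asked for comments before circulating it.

The draft establishes where the insertion is, but its age still rests on one assembly's bases. Mitochondrial reads can apparently overwrite a correctly placed nuclear copy during assembly or polishing. If the true identity were near 90%, her date would be roughly fivefold too young, and every junction would look just as convincing.

She should replace each "present" with a percentage. That means extracting the full insert from the other three assemblies and aligning all four to the same pig mitogenome, concatenated twice. If they agree near 98%, the sequence is corroborated, and cleanly joined flanks in close relatives would make youth credible. Agreement is the usual outcome.

If Duroc stands several points higher, she should reconstruct its copy from raw long reads or amplicons anchored in the flanks. Overwriting is an inferred explanation, and this would test the bases directly. She should also examine warthog, since a nearly identical copy shared across so old a split would need rechecking.

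Until then, the paragraph should give no date and describe the identity as unverified and the insertion as potentially far older.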